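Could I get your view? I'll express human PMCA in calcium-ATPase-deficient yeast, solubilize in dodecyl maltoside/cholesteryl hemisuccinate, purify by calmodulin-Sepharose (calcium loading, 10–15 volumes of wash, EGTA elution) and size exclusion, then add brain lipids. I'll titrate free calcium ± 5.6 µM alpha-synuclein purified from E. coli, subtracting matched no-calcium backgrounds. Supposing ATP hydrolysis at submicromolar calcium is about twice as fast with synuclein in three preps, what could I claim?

The first thing I'd ask is whose ATPase you are measuring, since either protein prep could bring along another enzyme. To mislead you, though, it would have to survive purification and also be switched on by submicromolar calcium.

On the yeast side, the host lacks its own calcium pumps, and you select for calcium-dependent calmodulin binding, wash extensively and then separate by size. Any remaining proton pump or mitochondrial ATPase would run about equally well with and without that little calcium, so it drops out in the subtraction. On the synuclein side, a trace of an E. coli chaperone such as DnaK is conceivable, but it would also hydrolyse ATP without calcium. Because your backgrounds are matched, they contain the same synuclein and remove that activity too, along with any phosphate it brings. A contaminant that gets past all this and rivals the activity of the purified pump is very unlikely, so I'm comfortable assigning the signal to PMCA.

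Next, what does the doubling mean? The full titration will tell you. If the curve shifts left and reaches the same plateau, synuclein raises the apparent calcium affinity. If the plateau rises, it increases maximal turnover, and it could do both. Fit each prep separately and report the paired changes in half-activating calcium and maximal rate. Your readout is hydrolysis in a detergent and lipid mixture, so calcium transport in cells, and whether synuclein acts by contacting the pump or through its lipids, are questions for later experiments.

You could claim that 5.6 µM alpha-synuclein stimulates the calcium-dependent ATPase activity of purified human PMCA about twofold at submicromolar free calcium, in the presence of brain lipids, reproducibly across three preparations.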